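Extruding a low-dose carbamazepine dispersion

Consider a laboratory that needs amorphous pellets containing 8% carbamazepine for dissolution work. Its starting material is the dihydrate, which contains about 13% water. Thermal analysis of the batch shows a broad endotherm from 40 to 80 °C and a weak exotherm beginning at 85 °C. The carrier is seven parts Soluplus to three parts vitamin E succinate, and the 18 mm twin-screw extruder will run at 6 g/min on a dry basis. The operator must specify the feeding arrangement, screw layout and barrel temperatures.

The customary arrangement sends one preblend through increasingly hot zones, but this softens the carrier too late. The dihydrate loses water, becomes disordered and recrystallizes before the polymer can take it up. A fluid carrier must already be present when dehydration occurs.

1. Feed the carrier alone at 5.52 g/min, melting it through two kneading blocks at 140 °C.

2. Hold the drug port, later zones and die at 60 °C. Verify that the arriving melt has cooled, as it may be 5–10 °C above the setting.

3. Supply fully hydrated drug through that port at dry throughput × drug fraction / (1 − water fraction). Here, 6 × 0.08 / 0.87 gives 0.55 g/min.

4. Position a 90° kneading block directly after the port, because unmixed drug can recrystallize even at 60 °C. Finish with long-pitch conveying elements. Begin at 200 rpm, allowing about a minute from port to die.

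5. Compare the pellets with an identically processed anhydrous control by polarized light microscopy. Address remaining crystals first with earlier, stronger mixing or less drug.

Expect crystals at loadings near one quarter. Residual moisture, dissolution and shelf life require their own measurements.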